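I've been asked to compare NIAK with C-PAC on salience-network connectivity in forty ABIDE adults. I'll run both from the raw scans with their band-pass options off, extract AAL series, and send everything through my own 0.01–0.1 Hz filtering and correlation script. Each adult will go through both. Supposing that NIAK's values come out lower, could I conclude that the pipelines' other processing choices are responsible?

Differences between participants are the obvious concern, but each person is their own control.

Comparing pipelines on the premise that they share a step does give me pause. When that premise rests on a supplier's label, an operation that never ran can masquerade as an effect of other choices. ABIDE's prepared NIAK series are like that: the "filtered" ones equal the unfiltered ones, while the other pipelines' are band-passed.

That trap needs me to accept somebody's word that filtering was done. I'm starting from raw scans, and one script of mine filters both arms, so the filtering is matched by construction.

A consistent gap would therefore point to the rest of the processing, though not to any single step. I'll calculate paired differences in Fisher z, list how the configurations differ, and vary motion regression, smoothing and registration one at a time.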